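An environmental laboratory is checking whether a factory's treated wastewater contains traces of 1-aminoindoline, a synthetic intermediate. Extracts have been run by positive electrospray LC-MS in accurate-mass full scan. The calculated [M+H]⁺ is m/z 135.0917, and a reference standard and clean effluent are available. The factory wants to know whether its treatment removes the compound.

**1. Which ions should be extracted?**

Extract 135.0917 and 133.0760 separately, starting at ±0.003 Da. Easily oxidised amines can lose two hydrogens and appear mainly as [M+H−2H]⁺, which is 2.01565 below [M+H]⁺. Searching only the calculated mass could make contaminated water look clean.

**2. Which ion should carry the result?**

Give both equal standing at first. The lower ion is preferred for the related indapamide impurity C (147.0917 over 149.1073), but that rests on one compound and one instrument. Inject fresh standard in full scan at low collision energy, then choose the ion with the best reproducible signal-to-noise ratio in spiked effluent. Check that the response and ion ratio hold across concentrations, matrix and run order, and do not require the weaker ion near the detection limit.

**3. Does a peak at 133.0760 identify the compound?**

No, because protonated 1-aminoindole, its oxidation product, has exactly the same formula. Match retention times, ideally against both standards. Coeluting traces of matching shape suggest oxidation after the column, while a separate peak suggests a distinct compound.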